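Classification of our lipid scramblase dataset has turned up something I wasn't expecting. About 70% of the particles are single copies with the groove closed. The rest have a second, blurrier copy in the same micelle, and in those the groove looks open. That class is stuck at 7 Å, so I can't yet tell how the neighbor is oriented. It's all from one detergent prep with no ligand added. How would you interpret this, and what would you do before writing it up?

I'd treat the closed monomer as your solid result and the open groove as provisional. My leading explanation is that two copies became trapped in one micelle, with the neighbor or distorted detergent belt favoring opening. Its blurriness suggests a variable contact. Alternatively, misalignment could mimic opening, or this could be a real, flexible dimer, especially if relatives dimerize.

Before writing, I would work through these in order.

1. Check the opening. Subtract the neighbor, refine the better copy locally, and classify without alignment. Start from a closed reference filtered to about 15 Å, and compare against equally many monomer particles at matched resolution. At 7 Å, you can interpret helix movements, but not lipids or side chains.
2. Establish the neighbor's orientation using ab initio reconstruction without symmetry and 2D side views showing extramembrane features. A flipped or randomly rotated partner argues strongly for an artifact, while a consistent parallel interface keeps a native dimer plausible.
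3. Search the monomers for a minor open class, which would show that opening doesn't require a neighbor.
4. Make an independent prep, ideally in nanodiscs, with and without any known activator.

Claiming that dimerization drives opening would need crosslinking in membranes and interface mutants in a scrambling assay. Otherwise, report a low-resolution, apparently open class of uncertain physiological relevance.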